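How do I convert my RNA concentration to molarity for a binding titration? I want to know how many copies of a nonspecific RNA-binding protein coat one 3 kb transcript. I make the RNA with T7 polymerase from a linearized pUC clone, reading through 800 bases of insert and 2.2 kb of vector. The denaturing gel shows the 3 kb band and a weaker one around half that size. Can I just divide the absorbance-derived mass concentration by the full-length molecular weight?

That would miscount your RNA and distort the stoichiometry. The pUC origin can act as an unannotated T7 terminator, stopping roughly half the polymerases. Your weaker band could therefore hold half the molecules, since shorter RNA binds less stain. Check whether its length, counted from the transcription start, lands inside the origin.

Before titrating, remake the RNA without transcribing the origin. Enlarge the insert until all 3 kb fits before it and cut there, or use an origin-free template. Confirm one band on a denaturing gel, and then apply your conversion.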